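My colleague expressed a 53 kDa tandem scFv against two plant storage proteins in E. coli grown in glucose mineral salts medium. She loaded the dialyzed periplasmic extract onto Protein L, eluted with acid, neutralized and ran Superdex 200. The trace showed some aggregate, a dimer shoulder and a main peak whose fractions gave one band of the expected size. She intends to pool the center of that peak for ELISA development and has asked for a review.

Protein L followed by size exclusion is the standard route, and its weakness appears when the feed contains bovine plasma or serum. Bovine IgG and albumin–product complexes can then enter the eluate, together with a kappa-chain species of about 50 kDa that sizing fails to separate from monomer. With such feeds, an added Protein G column traps the IgG while the Fc-free fragment passes through.

This extract came from bacteria grown on glucose and salts. It has no source of those bovine proteins, so her two columns are appropriate, and Protein G would add handling losses with no IgG to remove. She can finish this batch, and run later ones, as follows.

1. Clarify the periplasmic extract, dialyze it into phosphate-buffered saline and filter it.
2. Load it onto Protein L and wash until the absorbance returns to baseline. Save the unbound material until capture has been confirmed.
3. Elute with acid, neutralize promptly and exchange into phosphate-buffered saline at pH 7.2.
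4. Run Superdex 200 with a small injection volume, collecting narrow fractions across the aggregate, dimer and monomer regions.
5. Examine the fractions on reducing and nonreducing gels for the ordinary problems of bacterial expression, which include host proteins, linker cleavage and disulfide-linked dimers. Intact monomer should stay near 53 kDa under both conditions.
6. Combine the clean central fractions and exclude the dimer shoulder. This choice matters most for her ELISA, because dimers can bind more avidly and exaggerate the signal.
7. Measure the concentration using the construct's extinction coefficient, confirm binding to both antigens alongside antigen-free wells, and store the pool in aliquots.

Her trace and gel support the pool she has proposed, and she should proceed with it.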